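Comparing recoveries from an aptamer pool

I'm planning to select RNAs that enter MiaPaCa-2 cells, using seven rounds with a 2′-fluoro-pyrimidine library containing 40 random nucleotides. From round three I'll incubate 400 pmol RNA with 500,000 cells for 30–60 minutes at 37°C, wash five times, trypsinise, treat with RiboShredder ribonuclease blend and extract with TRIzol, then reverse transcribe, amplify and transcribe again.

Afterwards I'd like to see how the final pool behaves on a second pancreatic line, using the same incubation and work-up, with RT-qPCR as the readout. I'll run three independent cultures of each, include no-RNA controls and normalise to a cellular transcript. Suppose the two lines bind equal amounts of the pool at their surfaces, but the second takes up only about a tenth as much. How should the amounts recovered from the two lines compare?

I need the work-up to remove surface RNA, because RT-qPCR cannot tell where a molecule was. My concern is that 2′-fluoro pyrimidines resist RNase A, and repeated selection might favour folds that survive digestion outside cells. But the purines remain ordinary ribonucleotides, which a broad ribonuclease blend can attack, and one cut between the primer sites prevents amplification. A surface survivor would also have to stay attached through five washes and trypsin, which strips many protein binding sites. I doubt that much of the pool would escape all three treatments.

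How much would matter? If I set internal RNA at 100 and 10 units, an equal surface residue of one unit gives about a ninefold difference, and ten units gives 5.5-fold. Shrinking it to twofold takes 80 units, nearly as much as the first line internalises. That would require poor stripping or a very large surface excess, and neither is indicated here.

I therefore expect the second line to yield roughly a tenth as much as MiaPaCa-2, perhaps slightly more from residual surface RNA, assuming comparable reference transcript levels per cell. An incubation on ice followed by the same work-up would estimate that residue.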